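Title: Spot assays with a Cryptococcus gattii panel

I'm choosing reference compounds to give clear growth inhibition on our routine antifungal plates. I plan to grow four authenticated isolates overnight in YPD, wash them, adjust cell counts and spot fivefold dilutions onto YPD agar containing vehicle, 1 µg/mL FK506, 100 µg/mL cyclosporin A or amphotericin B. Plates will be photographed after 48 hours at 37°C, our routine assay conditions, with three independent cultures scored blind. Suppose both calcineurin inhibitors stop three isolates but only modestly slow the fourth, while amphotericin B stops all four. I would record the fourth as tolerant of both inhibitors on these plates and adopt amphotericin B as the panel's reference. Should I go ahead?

Temperature shapes how these plates should be read. Cryptococcus depends on calcineurin for growth at 37°C, so FK506 and cyclosporin A can stop growth there while doing little at lower temperatures. Their effect is therefore conditional on heat stress, and isolates can differ in how strongly they depend on the pathway. This would undermine a claim about general antifungal potency, but 37°C is the routine assay condition and the aim is to find a compound that works on those plates.

Inactive or poorly dissolved drug could mimic tolerance, particularly with cyclosporin A, which has low water solubility. Yet inhibition of three isolates on the same media would show that both compounds are active. An excessive inoculum is also an unlikely explanation, given adjusted counts and a dilution series, while vehicle plates reveal any underlying differences in growth. Rare resistant mutants would tend to appear as scattered colonies in the densest spots, rather than as modestly slowed growth in three independent cultures.

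The two inhibitors act through different binding proteins, FKBP12 and cyclophilin A, so a defect in just one would not readily explain the fourth isolate. Reduced dependence on calcineurin or lower drug accumulation could, and a higher temperature or dose might abolish the difference. None of these needs resolving, because the record says only that the isolate is tolerant on these plates.

Amphotericin B can lose activity with light and storage, and rich medium can shift its apparent potency. However, stopping all four isolates while the vehicle controls grow would directly show that the chosen concentration works in this agar. No clinical susceptibility value is being inferred.

Go ahead as planned. Given the described result, there is little risk in recording the fourth isolate as tolerant of both inhibitors under these conditions, and amphotericin B is very likely to be a suitable reference for this panel.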